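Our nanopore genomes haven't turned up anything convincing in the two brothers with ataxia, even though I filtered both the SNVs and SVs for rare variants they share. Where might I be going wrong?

My best bet is a repeat expansion. These cause many inherited ataxias, and general SV callers can miss them or report insertions of different sizes in each brother, which your sharing filter would discard. Frequency filters can also confuse them with common, harmless alleles at the same locus.

Run Straglr or LongTR on your existing alignments with a current disease catalogue such as STRchive. Look first at FXN if onset was early, and RFC1 and FGF14 if it was late, but include all the dominant SCA loci and FMR1. Inspect both haplotypes in IGV, since very long expansions may appear only as clipped reads. Check the motif as well as the length, particularly in RFC1 and FGF14. This should take about a day and is the quickest way to separate an expansion from a general filtering problem.

Next, I would suspect the filters. Allow recessive variants up to about 1% frequency and exempt known pathogenic alleles, which can be commoner than you expect in SPG7. Combine SNVs, indels, SVs and repeats by gene, because a compound heterozygote may have one hit in each list. Keep hemizygous X variants, and run SpliceAI on intronic ones. Also review each brother separately against an ataxia panel, as a missed call in either removes the variant from your intersection.

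The remaining possibility is incomplete calling. Below roughly 20× coverage, heterozygous variants drop out more often, and homopolymer indels remain difficult even above that. Genotype SVs jointly with Sniffles2, add a depth-based CNV caller, and analyse mitochondrial DNA separately, especially MT-ATP6. Sniffles can miss large deletions and gains even at good coverage, so plot depth across any recessive ataxia gene with a single hit before dismissing the brothers as carriers. Rerunning with `--long-del-coverage 1.5` may recover a filtered deletion, but check new calls against depth and junction reads.

If that yields nothing, map the haplotypes the brothers share. They should share both copies over only about a quarter of the autosomes, which narrows a recessive search considerably. Parental DNA, a fresh neurological review and fibroblast RNA sequencing would be my next investments. Confirm any expansion by repeat-primed or long-range PCR before reporting it.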